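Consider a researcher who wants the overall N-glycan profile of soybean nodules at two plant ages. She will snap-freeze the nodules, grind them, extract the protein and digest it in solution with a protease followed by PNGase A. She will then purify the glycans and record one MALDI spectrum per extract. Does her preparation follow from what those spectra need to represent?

Each peak arises from glycans cleaved off extracted peptides in a tube. The signal therefore depends on extraction and digestion, and tissue position plays no part. Imaging instead requires release within a section. There, fresh-frozen nodules yield no identifiable glycans, so one starts with fixed paraffin sections, direct drying after acidic retrieval and PNGase H+, checking against frozen sections because labs' findings conflict. Here nothing is sectioned or digested on a slide, and crosslinking would only hinder protein extraction. She should grind the unfixed frozen nodules and proceed with PNGase A.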